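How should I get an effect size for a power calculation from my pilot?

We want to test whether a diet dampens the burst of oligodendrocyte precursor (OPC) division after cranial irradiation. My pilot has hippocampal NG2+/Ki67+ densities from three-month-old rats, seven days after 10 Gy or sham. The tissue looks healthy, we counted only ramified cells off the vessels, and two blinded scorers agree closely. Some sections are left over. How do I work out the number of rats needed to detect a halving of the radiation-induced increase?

Best answer: Recount the pilot first, because the increase you hope to halve is probably overstated. Microglia can be NG2+ while dividing, usually remain ramified, and need no visible lesion to respond. At your dose, age and interval, expect dividing microglia to be up about eightfold, even if total microglial density is down. Avoiding vessels removes pericytes but leaves these cells, and your scorers can agree while both including them.

1. Label leftover sections from both age-matched groups for NG2, Ki67 and Iba1 together. Don't substitute CD68, which is undetectable in many microglia.
2. Examine each Ki67+ nucleus through confocal planes about 0.5 µm apart. A marker must surround that nucleus, as NG2+ processes often brush against microglia.
3. Call anything Iba1+ a microglial cell or macrophage, whatever its NG2 signal. Your presumptive OPCs are the nonvascular NG2+/Iba1− cells. This step matters most.
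4. Stain further sections for NG2, Iba1 and PDGFRα. Almost every NG2+/Iba1− cell should be PDGFRα+.
5. Tabulate both dividing populations per cubic millimeter for each rat, keeping subregions separate, along with any ages or time points you add.

Now find c, the share of NG2+/Ki67+ cells that are Iba1+, in each group. It isn't well established, so use your own measurements:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

Suppose your pooled increase were fourfold, with c at 0.10 in shams and 0.28 after irradiation. The corrected increase would be 3.2-fold. Halving the excess would then mean detecting a difference of 1.1 times the corrected sham density.

Run the power calculation with your corrected difference and the between-rat standard deviation of the corrected densities. Keep Iba1 in the main experiment, or a diet that merely quiets microglia could appear to act on OPCs. Even then, your endpoint is division and won't demonstrate a larger OPC pool or new oligodendrocytes.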